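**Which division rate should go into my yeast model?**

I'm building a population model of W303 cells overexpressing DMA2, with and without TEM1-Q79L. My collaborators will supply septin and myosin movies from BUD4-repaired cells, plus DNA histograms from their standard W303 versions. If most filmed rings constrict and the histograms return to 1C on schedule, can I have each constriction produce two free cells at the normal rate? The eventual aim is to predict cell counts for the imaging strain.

No, that would overestimate how quickly the imaging strain produces free cells. Standard W303 carries a bud4 truncation, and with it TEM1-Q79L fully restores division by cytometry during DMA2 overexpression. With repaired BUD4, most cells still clear their septins and constrict, and the cultures proliferate, but division by cytometry is not fully restored. You would be joining the early steps of one genotype to the final step of another.

The essential request is a synchronized DNA time course from the very strain they film. Ask for the following.

1. Confirm BUD4 in that strain and in two repaired controls, one otherwise wild type and one overexpressing DMA2 without the suppressor.

2. Arrest raffinose cultures of all three in G1. Supply 1% galactose for the last 30 minutes, release into raffinose plus galactose at 30 °C, and measure when and how far the 1C population reappears.

3. For the movies, allow roughly 90 minutes of induction, then record Shs1-mCherry and Myo1-GFP at 2-minute intervals over 2 hours at 30 °C. Extract clearance and constriction times individually, and measure growth separately.

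4. Where 1C fails to return, digest the walls of a sample. Two attached cells register as one event, so the histogram alone cannot distinguish failed division from late separation. Bud4's C-terminus may hinder something after constriction, but I would not hard-code that mechanism.

5. To attribute the shortfall to BUD4 in the model, compare the truncated strains with and without TEM1-Q79L under the same conditions, and base any allele term on the difference in rescue.

Then give the model a state between constriction and two free cells. If digestion splits the cells, treat that state as attached pairs awaiting separation. If it does not, treat it as unfinished division. In either case, fit the rate of leaving it to the repaired strain's own time course.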